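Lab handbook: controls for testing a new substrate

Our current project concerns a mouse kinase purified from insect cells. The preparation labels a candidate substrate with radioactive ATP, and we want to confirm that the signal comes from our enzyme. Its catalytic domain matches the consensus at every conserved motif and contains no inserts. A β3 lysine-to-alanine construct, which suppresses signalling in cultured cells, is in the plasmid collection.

1. Use the existing lysine mutant as the inactive control. Substantial residual activity is a concern in divergent kinases with unusual motifs or large core inserts. Ours has neither, so a mutant panel is unnecessary.
2. Purify it alongside wild type and a mock, so that contaminants are comparable.
3. Assay equal enzyme amounts within the linear range, so that signal tracks activity.
4. Expect the mutant to sit near the mock. If only wild type labels the substrate appreciably, attribute the signal to our kinase's activity and proceed.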